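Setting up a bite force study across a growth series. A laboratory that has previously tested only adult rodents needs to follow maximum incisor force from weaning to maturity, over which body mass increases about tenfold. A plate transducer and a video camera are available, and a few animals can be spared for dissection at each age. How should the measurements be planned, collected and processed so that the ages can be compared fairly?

Make the test equivalent at every age, with the jaws near their strongest gape angle and only the incisor tips on the plates. The adult spacing would open a weanling's jaws much wider, so start with spacing in proportion to jaw length, including any padding, and fit a bite stop. The strongest angle may itself shift with growth, in which case a common angle could leave some ages further below their peak and bias the slope. Check by piloting four or five gapes in the youngest, middle and oldest animals. Use one angle if it is near peak force for all, and otherwise test each age at its own best angle. Calibrate with weights at the bite point for each spacing, and if weanling bites are lost in the noise, add a more sensitive transducer and cross-calibrate the two.

Follow about 10 to 12 animals of each sex from at least six litters, testing weekly during rapid growth and less often afterwards. Separate age groups are better if time is short, and a group tested only as adults will reveal any practice effect. At each age, run two sessions on consecutive days, with five trials a minute or so apart, keeping the handler and time of day constant. Equal trial numbers matter because maxima rise with more attempts. Record mass, jaw length, head width and incisor condition.

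Sample at 1 kHz or more and film from the side. Reject bites involving twisting, tugging or paw contact, using rules fixed beforehand. Subtract the baseline, filter all traces identically and keep each animal's highest valid peak at each age. If you correct for gape, use the force-angle curve for that age. Poor agreement between sessions usually signals weak motivation.

Dissect three to five littermates per age, measuring their bites first, for jaw muscle mass, fibre length and lever arms. These give physiological cross-sectional area and a predicted force, which helps separate changes in muscle size and leverage from muscle maturation or effort.

Fit log force against log jaw length in a mixed model, with sex as a fixed effect and animal and litter as random effects. Isometry predicts a slope of 2, or two thirds against mass. Check for curvature near weaning, and avoid dividing force by body mass, which automatically favours small animals.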